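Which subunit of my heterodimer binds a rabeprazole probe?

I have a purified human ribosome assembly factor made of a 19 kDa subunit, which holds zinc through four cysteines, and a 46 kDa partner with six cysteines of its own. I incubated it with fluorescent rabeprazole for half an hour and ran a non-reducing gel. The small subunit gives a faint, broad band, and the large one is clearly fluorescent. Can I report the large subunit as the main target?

Best answer: Not yet. The probe attaches through a disulfide, which free thiols can remove or transfer to a neighbour. Your large subunit may have received its label second-hand, and quenching afterwards cannot reverse that.

Repeat with N-ethylmaleimide (NEM) present before the probe arrives, and label only briefly. NEM caps free cysteines, while zinc-bound ones largely escape and still capture the probe.

Dilute the complex to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, without reductants or chelators. Mix 10 µL with 10 µL of fresh 40 mM NEM for 10 minutes at room temperature. Leave the NEM in, add 10 µL of 3 µM fluorescent probe, and add non-reducing sample buffer after 2.5 minutes.

If the label was migrating, the small band should sharpen and the large one fade. Evidence for this benefit is limited, and excess NEM can damage zinc sites, so compare 0, 1, 10 and 50 mM and keep the lowest concentration giving sharp, selective labelling. The non-activatable thioether probe and a sample reduced after labelling should both be dark.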